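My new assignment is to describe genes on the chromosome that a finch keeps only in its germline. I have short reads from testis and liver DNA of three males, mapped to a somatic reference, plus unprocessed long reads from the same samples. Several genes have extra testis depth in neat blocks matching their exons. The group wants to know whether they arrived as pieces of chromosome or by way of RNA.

An intron that has diverged too far to align adds no depth, just like an intron that isn't there. So these blocks fit old complete duplicates as well as retrocopies. Even their neatness is no guide, since conservation can drop abruptly near splice sites.

I'll have to decide from the long reads. After genomic alignment, I'll divide depth by each sample's genome-wide mean and compare testis with liver, treating exons and introns separately. If both are elevated and the introns are crowded with variants, I have a complete copy. That would suggest purifying selection on its exons, without proving function.

I also need to guard against overlooking real retrocopies, because default genomic alignment can discard their reads. I'll put the candidates, including everything clipped or unmapped, through a separate splice-aware GMAP run and look for testis reads passing straight from exon to exon.

The examples behind this approach come from fishes, so I'll check that each structure explains all my alignments in all three birds. Anything lacking structural evidence stays listed as amplified exons of unresolved origin.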